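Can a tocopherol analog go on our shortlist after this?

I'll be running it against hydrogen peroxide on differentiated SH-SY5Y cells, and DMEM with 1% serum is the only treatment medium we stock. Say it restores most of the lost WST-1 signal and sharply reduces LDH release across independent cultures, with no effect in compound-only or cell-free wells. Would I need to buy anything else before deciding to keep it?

No, that would be enough. You would need Neurobasal and antioxidant-free B27 if the analog showed nothing and you wanted to drop it. Low-serum DMEM misses carnosic acid's protection against peroxide in differentiated SH-SY5Y cells, so failures deserve a comparison of both media at equivalent damage.

Your scenario already has clear rescue on two readouts. Protection in either medium earns a compound its place, so the purchase couldn't change your choice. Note the medium and peroxide dose in your records and shortlist the analog.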